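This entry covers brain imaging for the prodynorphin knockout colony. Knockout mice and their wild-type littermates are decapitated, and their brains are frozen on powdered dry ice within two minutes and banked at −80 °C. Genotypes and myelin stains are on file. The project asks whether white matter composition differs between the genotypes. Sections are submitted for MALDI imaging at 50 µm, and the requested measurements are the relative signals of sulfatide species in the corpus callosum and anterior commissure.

1. Read the analyte list before choosing the preparation. Labile neuropeptides such as dynorphins require fresh brain to be stabilized at 95 °C, since peptidases survive freezing. This request concerns sulfatides, which are comparatively stable lipids and are not peptidase substrates.

2. Use the banked brains and continue collecting in the same way. Heating would offer no needed protection, and the voids and flattening it causes could matter at 50 µm.

3. Cut 12 µm sections at matched levels, avoiding polymer embedding compounds because they suppress ionization. Thaw-mount both genotypes on each slide so that slide effects are shared.

4. Dry the sections, apply 9-aminoacridine evenly and acquire in negative-ion mode, where sulfatides ionize readily. Randomize the acquisition order so that drift cannot mimic a genotype effect.

5. Apply the routine normalization and outline both tracts from optical images, which keeps the selection independent of the signal.

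6. Compare one mean per species, tract and mouse, because pixels from the same animal are not independent replicates.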